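A yeast physiologist would naturally assume that the longer you feed a tracer, the more label you get. But give non-growing yeast carbon-13 formate as their sole energy supply, and their metabolites can hold less label on day three than on day one. They are probably starving and drawing on old carbon.

An immunologist might also wait, letting monkey blood cells respond fully before blocking secretion and staining for interferon. In a species that responds only briefly, much of the interferon has left by then. Both people wait for a signal to build while it is actually draining away.

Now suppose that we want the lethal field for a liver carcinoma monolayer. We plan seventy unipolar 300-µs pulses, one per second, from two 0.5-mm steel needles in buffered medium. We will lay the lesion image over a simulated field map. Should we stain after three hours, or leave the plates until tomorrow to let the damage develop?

Notice the assumption that an effect can only grow. Where there is turnover or recovery, extra time can take it away. Our pulses are the stimulus, the dead patch is the signal, and what removes it is probably dead cells floating off while survivors spread inward. Tomorrow's edge may therefore sit in a stronger field, and you would report cells tougher than they are.

So take three hours. That window, two to four hours, comes from experience with monolayers, and labs don't all agree. Check separate wells out to a day, since slowly dying cells may need longer.

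You also need a fact that no yeast could teach you. Once pulses reach about 100 µs, a lethal train can wrap a thin cathode in insulating bubbles, making your map wrong in unpredictable ways. Start with a 1.2-mm cathode, 2.2 mm between centres, and watch for gas at full voltage. Recompute the map, and read the border beside the thin anode.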